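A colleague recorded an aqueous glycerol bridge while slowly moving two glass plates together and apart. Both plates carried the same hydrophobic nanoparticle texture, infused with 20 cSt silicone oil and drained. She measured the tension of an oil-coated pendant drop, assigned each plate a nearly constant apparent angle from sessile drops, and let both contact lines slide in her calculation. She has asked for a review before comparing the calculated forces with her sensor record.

Her treatment is appropriate. Trouble with transferred oil arises when an infused surface faces a plain solid that the oil only partly wets. A ridge can then pin the contact line on that solid and widen its angle range. Here both plates are infused textures, each retaining a continuous lubricating film. Oil that crosses the bridge simply joins more oil, so she has no reason to add a pinned end or an enlarged angle range.

She can finish the analysis in the usual way.

1. Calibrate the images, locate both plate surfaces, and extract the gap and bridge outline for each frame. Confirm that the volume stays steady, since evaporation would shift the force from one cycle to the next.

2. Read the apparent angle and contact radius at each plate, extrapolating the outline past any small oil meniscus. The angles should remain close to her sessile values while the radii shrink on stretching and grow on compression.

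3. Keep the pendant drop value for γ. It was measured with an oil coating and therefore suits a cloaked bridge.

4. Solve the Young–Laplace equation at each gap with the measured volume and constant apparent angles, leaving both radii free. Include gravity if the bridge visibly sags.

5. Calculate F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂) at the plate attached to the sensor. Here R is the contact radius, θ is the apparent angle, and R₁ and R₂ are the signed principal curvature radii there. Negative values mean attraction.

6. Zero the sensor against a reading without the bridge, then overlay calculated and recorded forces for both directions of travel. At slow speeds the two branches should nearly coincide.

The model needs no revision, and she can go ahead with the comparison as planned.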